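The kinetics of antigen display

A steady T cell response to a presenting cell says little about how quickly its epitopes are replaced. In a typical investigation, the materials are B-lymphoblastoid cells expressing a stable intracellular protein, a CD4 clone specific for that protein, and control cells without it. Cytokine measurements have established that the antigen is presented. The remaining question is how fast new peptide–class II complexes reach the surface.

Switching the gene on and awaiting recognition confounds replenishment with accumulation of the source protein, which can take days. The direct approach is to strip cells already presenting the antigen. Although class II loads in acidic compartments, it is not an acid-proof control: sufficiently long treatment can eliminate detectable epitopes of both classes without killing the cells.

After a PBS wash, incubate the cells in 0.131 M citric acid/0.066 M Na2HPO4, pH 3.1, on ice for 20 minutes. Neutralise in plentiful medium, wash thoroughly and resume culture. From time zero through several days, fix samples (1% paraformaldehyde, 10 minutes), quench them (0.2 M glycine, 10 minutes) and wash, so that no further recovery occurs. Measure interferon-gamma under conditions that a peptide titration shows to be subsaturating.

Relative recognition is (S − B)/(U − B), where S, U and B are responses to stripped, parallel unstripped and antigen-negative cells. It reports recognition rather than physical peptide removal. Because the evidence is narrow, each new system requires a near-zero start, viability counts and a peptide-pulse control.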